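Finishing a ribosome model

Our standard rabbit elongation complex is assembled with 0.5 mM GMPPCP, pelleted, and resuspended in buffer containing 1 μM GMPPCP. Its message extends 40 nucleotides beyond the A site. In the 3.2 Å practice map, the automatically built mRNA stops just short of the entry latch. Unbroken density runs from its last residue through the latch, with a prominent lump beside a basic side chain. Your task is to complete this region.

Build this density as mRNA in the ordinary way.

1. Check what occupies the channel. Nucleotide from assembly may linger despite dilution, so it is the first candidate for an isolated lump in an emptied RNA site. Here the message spans the latch and the density joins it, so that concern does not apply.

2. Extend the chain one residue at a time from the last modeled position, because connectivity is your strongest evidence of identity.

3. Take the register from the codon paired in the P site, because base shapes at this resolution may not distinguish the residues.

4. Refine with RNA geometry restraints against one half-map and check against the other. This reveals whether you have fitted noise.

5. Stop where the backbone can no longer be followed, since RNA leaving the channel is often mobile and coordinates there would be guesses.

6. Record the addition as downstream mRNA. Nothing here calls for a preparation without GMPPCP, because the message already accounts for the density.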